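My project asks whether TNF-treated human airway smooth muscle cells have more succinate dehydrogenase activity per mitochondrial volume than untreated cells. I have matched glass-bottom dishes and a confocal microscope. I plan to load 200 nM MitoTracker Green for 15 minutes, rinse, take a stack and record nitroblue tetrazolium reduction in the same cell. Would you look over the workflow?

Change the label to matrix-targeted GFP. Your planned staining can reduce the activity you want to measure, and neither rinsing nor an artificial electron carrier prevents that.

Apply CellLight Mitochondria-GFP for 24 hours at 37 °C, wash, and remove serum for 48 hours. Use it in both arms, because volume estimates depend on the label. Deconvolve and threshold 0.5 µm slices to find the fraction of each cell occupied by mitochondria.

Start the reaction with 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate, pH 7.4, at 22 °C. Follow cytoplasmic optical density at 570 nm every 15 seconds for about eight minutes. Subtract the succinate-free slope, then divide by 26,478 M⁻¹ cm⁻¹, the verified path length in centimetres and the mitochondrial fraction.

GFP appears to spare the enzyme, but support is still slim. Compare 20–30 imaged GFP cells with as many unlabelled cells before interpreting a TNF effect.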